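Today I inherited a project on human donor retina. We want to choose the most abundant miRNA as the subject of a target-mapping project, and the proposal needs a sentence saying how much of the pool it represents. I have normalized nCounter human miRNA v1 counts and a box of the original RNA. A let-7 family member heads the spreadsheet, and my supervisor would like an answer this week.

A quick answer could name the wrong winner and exaggerate its share. Retina is rich in neurons, so I expect plenty of miR-124, and this kit can leave it undetected. If an unseen species made up a third of the pool, all my percentages would be 1.5 times too high. Neither renormalizing nor confirming let-7 would help.

So I need a list of expected retinal miRNAs, including miR-124 and the miR-183 cluster, to compare with the raw counts. I'll run qPCR on the original RNA for miR-124 and any apparent absentees, alongside two anchors that are comfortably measurable on both platforms.

Wherever an abundant target was missed, each anchor gives me an estimate for that donor: its count × 2^(its Cq − the target's Cq). I'll enter the mean, tagged as qPCR-derived, and rebuild the totals, shares and ranking. I'll only name a winner if both anchors separately agree.

The kit's failure is not widely documented, so known positive RNA on the panel would be a useful check. The proposal gets a rough percentage unless I calibrate target and anchors against synthetic standards.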